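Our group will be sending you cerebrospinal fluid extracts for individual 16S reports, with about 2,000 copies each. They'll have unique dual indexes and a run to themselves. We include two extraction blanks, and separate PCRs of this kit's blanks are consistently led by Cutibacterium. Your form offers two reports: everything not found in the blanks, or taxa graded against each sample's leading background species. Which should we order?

Many clients fear misassigned reads from richer libraries, but your indexing and dedicated run take care of most of that. More important is that the first report treats failing to see something in a control as proof that the supplies lack it. Anything near one molecule per aliquot is often missed in two aliquots and then delivered in a third. Your blanks will thus overlook some kit bacteria that reach a patient's reaction. A stray oral streptococcus could then be reported as a credible cause of meningitis.

Please order the graded report. Minor contaminants enter PCRs at random, at about a copy each or fewer, and a negative blank cannot vouch for a taxon. Your consistent Cutibacterium lets us measure background inside each sample instead.

We'll discard clusters under 50 reads, take the five leading contaminants from each blank, and find which is most abundant in each sample. Taxa above that level are accepted. Those at 20–100% of it are marked likely, provided neither blank has them, and anything lower is left out. Please reserve some extract: if a sample lacks those leading contaminants, we'll need replicate PCRs, and will report only taxa that repeat and aren't explained by controls.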